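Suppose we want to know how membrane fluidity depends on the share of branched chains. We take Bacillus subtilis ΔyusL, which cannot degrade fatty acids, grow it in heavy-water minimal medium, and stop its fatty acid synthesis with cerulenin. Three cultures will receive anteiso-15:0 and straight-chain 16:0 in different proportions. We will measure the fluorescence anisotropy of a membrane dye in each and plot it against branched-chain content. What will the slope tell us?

Each point on that plot comes from cells that began with seven kinds of fatty acid and had to adjust to living on two. The slope reflects your two chains only once that transition is over.

You might reason that two 1:20 passages leave one part in 400 of the old membrane, so you can measure then. These cells do reach a state with just the supplied pair detectable, but clearing the others and adapting to the feed is reported to take five to eight passages. Measure at two, and you risk crediting your mixture with the effects of leftover chains or unsettled growth.

So run GC/MS on the starter and on every passage, following the chains you never added, and write down how long each regrowth takes. Alongside, keep a flask with cerulenin and no fatty acids. If it grows, titrate fresh drug and begin again.

For our plot, we will take each culture to the fluorometer when its leftover chains are below our chosen limit and its regrowth time has leveled off, and put its measured branched fraction on the horizontal axis.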